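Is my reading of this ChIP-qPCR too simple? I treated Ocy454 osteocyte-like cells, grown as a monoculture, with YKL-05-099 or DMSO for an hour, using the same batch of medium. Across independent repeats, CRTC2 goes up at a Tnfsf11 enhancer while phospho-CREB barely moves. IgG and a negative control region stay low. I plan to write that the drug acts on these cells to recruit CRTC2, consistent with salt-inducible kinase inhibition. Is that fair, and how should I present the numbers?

Yes, that is fair. The main reason to hesitate over such a claim arises when the drug is given to an animal. There it can push up parathyroid hormone (PTH), which then recruits CRTC2 and raises phospho-CREB on its own account. Labs differ on whether these inhibitors cause that surge, so check serum over the first few hours if you ever move into mice. Your monoculture has no parathyroid cells to release PTH, and both groups got the same medium, so go ahead.

Adjust the input Ct for the fraction saved, subtracting 6.64 for a 1% input. Calculate percent input as 100 × 2^(adjusted input Ct − IP Ct), assuming efficient primers. Then divide the drug value by the DMSO value within each repeat. Plot the percent inputs too, alongside IgG and the negative region, so readers can see whether a small baseline inflates the ratio.

More CRTC2 with steady phospho-CREB is just what the intracellular pathway predicts, and your sentence can stand as written.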